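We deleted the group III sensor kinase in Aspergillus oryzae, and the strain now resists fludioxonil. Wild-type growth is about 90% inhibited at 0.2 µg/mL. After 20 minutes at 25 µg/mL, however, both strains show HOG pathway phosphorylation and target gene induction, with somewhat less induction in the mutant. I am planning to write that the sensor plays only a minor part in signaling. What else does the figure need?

It needs lower doses. Your treatment is 25 divided by 0.2, or 125 times the wild-type IC90. Such an excess can partly bypass a sensor that is essential for signaling at lower concentrations, even in a resistant strain.

Repeat both readouts in both strains with vehicle and 0.2, 2 and 20 µg/mL, keeping culture age, medium and timing fixed. Compare each strain with its own vehicle control. Decide dependence at the lowest doses that clearly activate wild type, and report that range. Where bypass begins varies, so let your titration establish it.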